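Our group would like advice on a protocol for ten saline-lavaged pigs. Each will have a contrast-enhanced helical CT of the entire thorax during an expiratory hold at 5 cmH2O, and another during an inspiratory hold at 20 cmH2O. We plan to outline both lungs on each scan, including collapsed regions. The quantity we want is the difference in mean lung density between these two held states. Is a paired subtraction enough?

Both of your scans enclose all of the lung, and that settles the matter. The diaphragm will descend and tissue will shift between the holds, but none enters or leaves the volume you analyse.

Movement becomes a problem when the analysis is confined to a fixed plane. Midway between carina and diaphragm, ventilated pigs have denser lung on the cranial side in contrast-enhanced dynamic scans, and inspiration probably draws it into the plane and blunts the apparent fall. Reports from different labs are mixed, so single-slice users need to examine their own neighbouring slices. Your design needs no such step. Any recruitment or collapse during a hold also belongs to the states you have chosen to describe.

Keep hold duration and contrast timing consistent, and outline the lungs by the same criteria in both scans. For each pig, take the mean over all lung voxels and subtract the inspiratory value from the expiratory one. Present the mean paired difference, with its confidence interval, as the whole-lung density change between the two breath holds.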